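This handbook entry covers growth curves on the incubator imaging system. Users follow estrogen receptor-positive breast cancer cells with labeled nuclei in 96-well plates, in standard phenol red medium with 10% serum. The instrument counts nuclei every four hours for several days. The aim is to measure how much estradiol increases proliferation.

Most people dose once and leave the plate undisturbed, but secreted factors then accumulate and can flatten the response, mimicking estrogen saturation.

1. Seed about 1,000 cells in 100 µL, because fewer cells condition medium more slowly.
2. After overnight attachment, replace all medium with 100 µL of fresh, warm treatment, to clear early secretions.
3. Repeat daily between scans, including vehicle wells, because extra hormone or volume removes nothing.
4. Pilot this against unchanged wells, because the limited evidence comes mostly from three-day MTT assays in larger wells.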